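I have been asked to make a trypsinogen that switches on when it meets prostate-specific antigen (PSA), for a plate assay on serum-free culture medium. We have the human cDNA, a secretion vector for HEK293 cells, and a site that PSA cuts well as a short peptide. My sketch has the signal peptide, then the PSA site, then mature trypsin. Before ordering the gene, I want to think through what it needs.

My sketch drops the acidic propeptide, and I should keep it. Without it, I risk lower expression and severalfold less activity after activation, which would make a good site look poor. I will order signal peptide, entire native propeptide, PSA site, then mature trypsin. The cut must expose the exact mature N-terminus, so the propeptide leaves with it. Enterokinase can still activate this version, so our medium must be free of it. Since the evidence is narrow, I will make both versions and compare yield and activity per milligram separately.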